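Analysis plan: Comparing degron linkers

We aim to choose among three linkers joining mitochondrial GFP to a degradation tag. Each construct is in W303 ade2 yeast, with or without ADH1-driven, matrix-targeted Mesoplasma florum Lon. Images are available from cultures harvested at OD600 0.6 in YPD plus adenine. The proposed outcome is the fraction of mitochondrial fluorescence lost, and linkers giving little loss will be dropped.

These ade2 cells were harvested while adenine was plentiful. Degradation becomes detectable only as adenine runs out and growth slows, so every linker could falsely fail. We will therefore rank them using new images.

Cultures will reach OD600 1.2–1.5 in synthetic medium with 50 mg/L adenine, then be washed and resuspended at about OD600 3 with 1% glucose and 0–2 mg/L adenine. At 4 hours, we will calculate loss as 1 − (signal with protease / signal without protease), using background-subtracted, time-matched values. Cultures kept in high adenine will serve as uninduced controls.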